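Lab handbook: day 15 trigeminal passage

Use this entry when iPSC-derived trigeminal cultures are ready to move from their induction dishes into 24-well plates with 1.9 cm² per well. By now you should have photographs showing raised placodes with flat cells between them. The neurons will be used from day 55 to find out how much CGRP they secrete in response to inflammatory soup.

1. Lift everything with Accutase. Hand-picked placodes look cleaner but lose CGRP, probably because the flat cells supply a peptidergic fate signal.
2. Dissociate gently to single cells without sorting, so both populations carry over.
3. Resuspend in maturation medium with 2 µM forskolin and use Matrigel-coated wells, since this combination reduces apoptosis.
4. Seed 380,000 cells per well, counting every cell type, to reach 200,000 cells/cm².
5. At maturity, check that soup raises CGRP release above vehicle, because support for this procedure is still thin.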